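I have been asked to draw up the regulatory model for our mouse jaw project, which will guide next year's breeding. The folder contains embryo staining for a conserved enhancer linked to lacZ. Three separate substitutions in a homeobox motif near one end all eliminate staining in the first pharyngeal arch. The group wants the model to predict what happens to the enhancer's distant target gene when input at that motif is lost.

The standard move would be to enter the motif as a required activating input, but that would build an untested assumption into every prediction. A substitution may leave a damaged protein complex that shuts down an otherwise capable enhancer. Having three makes an accidentally created binding site unlikely, yet all three could cause the same damage.

What I need most is to see the enhancer with that whole neighborhood gone. I will request two nested truncations past the motif, since a deeper cut may take out other inputs. Removing only the motif could just disrupt the region again. These will run beside the wild type and two substitutions that replace the entire motif without changing spacing. For each, I want expressing embryos out of all transgenics, plus pattern and strength by tissue.

If substitutions and truncations both lower staining, I can draw an activating arrow, noting that the cuts remove neighbors too. If only truncation lowers it on retesting, other deleted sequence probably contributes. If neither does, I will look for redundant sites and repeat the substitution in an active fragment without them.

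If the substitutions stay silent while a truncation works, I cannot label the input indispensable. I will then invert roughly 50–80 bp around the site, with and without a substitution, repeating with other breakpoints to check junction effects. Rescue supports local disruption, provided the unmutated inversion works. The evidence for this behavior is narrow and its mechanism inferred, so our own constructs must decide.

Nor can I erase the arrow yet, particularly if inversion fails to rescue. Truncation may have removed an activator along with its opposing repressor. I will mutate adjacent sites alone and with the original substitution. Stronger or recovered staining would suggest that the model needs a repressor too.

Finally, a shortened enhancer can drive an adjacent promoter well and still largely fail at long range. My prediction for the distant gene stays provisional until we edit the native enhancer.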